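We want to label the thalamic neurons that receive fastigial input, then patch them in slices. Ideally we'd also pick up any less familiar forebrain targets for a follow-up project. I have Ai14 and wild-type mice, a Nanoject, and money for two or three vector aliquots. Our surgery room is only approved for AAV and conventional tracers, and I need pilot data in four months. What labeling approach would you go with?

I'd inject GFP-tagged AAV1-hSyn-Cre into the fastigial nucleus of your Ai14 mice. It spreads anterogradely across synapses, giving tdTomato-positive recipient cells bright enough to patch, and reveals candidate forebrain targets without your choosing them beforehand.

Use undiluted stock at about 1 × 10^13 vg/mL or higher, since spread depends strongly on titer. Start with 50 to 100 nL at 1 to 2 nL/s, aiming dorsally, and wait ten minutes before withdrawing. Inject three or four mice, then check at four weeks for spill into interposed or vestibular nuclei and for labeling in contralateral ventromedial, ventrolateral and intralaminar thalamus. That leaves time for a recording cohort. NMDG recovery helps with these adult slices.

Spend the second aliquot on AAV-hSyn-ChR2-EYFP to coinject, keeping the final Cre titer high. Light-evoked currents that are blocked by TTX and rescued by 4-AP confirm direct input. AAV1 also travels retrogradely, which matters little for thalamus, but verify new targets, especially in hypothalamus.

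Even injections that look contained can infect parabrachial neurons, probably along the superior cerebellar peduncle. This matters little for established targets, but can mimic new ones, such as reuniens or amygdala. Check the ipsilateral parabrachial nucleus, where nuclear GFP as bright as the injection core suggests leakage, and exclude substantial leaks. The ChR2 virus could leak too, so confirm new targets by retrograde tracing.

If labeling is sparse, use the third aliquot for a Cre-dependent fluorescent reporter in thalamus, or simply patch within the ChR2 terminal field in wild types. Screen Ai14 ear punches before surgery and exclude any that glow red.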